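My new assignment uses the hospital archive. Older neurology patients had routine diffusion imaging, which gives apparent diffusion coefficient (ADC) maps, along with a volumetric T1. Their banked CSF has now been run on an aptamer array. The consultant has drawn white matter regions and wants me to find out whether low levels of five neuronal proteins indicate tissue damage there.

I need to account for ventricles first. Large ones may dilute these proteins while contaminating the regions with fluid and raising ADC, mimicking damage. Controlling for white matter volume wouldn't exclude that, nor would an anisotropy cutoff if I had one.

I'll compute V, the standardized residual of ventricular volume regressed on intracranial volume. Protein by protein, in each region, I'll compare ADC ~ protein + age + sex with and without V, keeping patients fixed. Slopes that persist are independent of ventricular size. Slopes that collapse remain entangled with enlargement, whether through biology or measurement.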